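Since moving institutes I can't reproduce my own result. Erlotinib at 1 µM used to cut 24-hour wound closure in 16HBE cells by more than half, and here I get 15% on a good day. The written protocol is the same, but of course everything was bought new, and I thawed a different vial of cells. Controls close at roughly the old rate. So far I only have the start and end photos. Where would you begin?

I'd begin with the new erlotinib, then the serum. Normal control closure suggests that the cells are healthy, so either the drug isn't inhibiting EGFR or closure no longer depends on it.

One blot should separate these. In your assay medium, pretreat with DMSO or 0.1, 1 and 5 µM erlotinib for an hour, add 20 ng/mL EGF for 10 minutes, and probe for EGFR pY1068 and phospho-ERK, including an unstimulated control. At 1 µM, most of the induced EGFR signal should disappear.

1. If it persists, suspect the stock. Erlotinib, especially the hydrochloride, can dissolve incompletely or precipitate on dilution. Check which form you bought and its molecular weight, make a fresh 1 to 5 mM stock in dry DMSO with gentle warming, and dilute into warm medium. Compare with an old aliquot if you can.
2. If EGFR is blocked, suspect the serum or supplements. A new lot can supply enough other growth factors to bypass EGFR. Compare your usual medium with 0.5 to 1% serum after overnight starvation, and ask your old lab for some of their lot.
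3. If the medium makes no difference, suspect the vial. Passage history and time at confluence can change how 16HBE cells behave. Test for mycoplasma, confirm identity by STR profiling and request your old stock.
4. If the old cells also fail, match the previous plates and coating, since matrix affects how much migration depends on EGFR.

Meanwhile, measure your old and new photos the same way, comparing starting width, confluence and area covered. If controls are fully closed at 24 hours, they may now be finishing earlier and letting treated cells catch up, so add images at 6, 12 and 18 hours next time.

I'd request the old drug, serum and cells in one shipment, reproduce the result with all three, and then swap in one new component at a time. Once a serum lot works, reserve plenty.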